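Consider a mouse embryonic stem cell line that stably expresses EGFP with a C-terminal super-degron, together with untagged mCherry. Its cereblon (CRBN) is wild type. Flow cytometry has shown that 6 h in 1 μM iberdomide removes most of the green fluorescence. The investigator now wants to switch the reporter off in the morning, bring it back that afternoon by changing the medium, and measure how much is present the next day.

The usual approach is to keep the generous dose, since mouse CRBN recruits substrates poorly, and rely on thorough washing. Its flaw is that the dose determines whether washout works. After 100 nM to 1 μM, fluorescence rises at 3 h but falls again by 6 h, even with a second wash at 2 h. Retained drug is a plausible but unproven explanation, and more intensive washing is untested.

Little is lost by using far less. Even with wild-type CRBN, 10 nM halves the reporter in roughly half an hour and leaves about 10–15% at 6 h. A hundred times more drug acts barely faster and still leaves about 5–10%. Proceed as follows.

1. Treat with 10 nM for about 6 h. In a new line, also try 1, 3 and 30 nM, and take every dose through washout. The threshold for relapse between 10 and 100 nM has not been mapped.
2. Rinse and add drug-free medium. Wash vehicle wells identically, and leave other wells continuously in drug.
3. Collect cells before treatment and at 0, 3, 6 and 24 h after washout. The 6 h sample is essential because it exposes a temporary rise.
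4. Gate on mCherry-positive cells. From the geometric means, calculate (EGFP − background)/mCherry, and divide by the corresponding vehicle value.
5. Adopt the lowest dose that depletes sufficiently and whose 6 h and 24 h values stay near or above its 3 h value. If the signal relapses, reduce the dose before adding washes.

After 10 nM, expect roughly 70% of baseline within 3 h and a similar level the next day, so plan for partial restoration. Measure the recovery directly, with earlier samples if a rate is needed. A prediction from untagged EGFP's day-long half-life will underestimate the early return severalfold.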